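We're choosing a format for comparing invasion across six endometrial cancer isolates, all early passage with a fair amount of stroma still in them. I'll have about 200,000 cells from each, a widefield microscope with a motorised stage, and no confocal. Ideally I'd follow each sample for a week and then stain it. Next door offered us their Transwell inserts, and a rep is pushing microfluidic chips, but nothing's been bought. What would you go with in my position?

I'd embed spheroids in a thin collagen gel in 96-well imaging plates. This uses few cells, suits widefield imaging and lets you follow each spheroid for a week before staining it in place.

Seed 2,000 cells per well in round-bottom, ultra-low attachment plates for two to three days. Twenty-four spheroids take only 48,000 cells per isolate, leaving enough to repeat. Transfer each into about 50 µL of 2 mg/mL collagen I over a thin preset layer, keeping them at similar heights and off the plastic. Save the stage positions, take short brightfield stacks daily, and measure invaded area and distance relative to day zero.

Your main confounder is stroma, because fibroblasts invade and can make an isolate look aggressive. Measure each starting stromal fraction, then finish with pan-cytokeratin, vimentin and DAPI staining. Score cytokeratin-positive invasion separately, since endometrial carcinoma often expresses vimentin too.

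Fibroblasts also contract collagen, often only from about day five, so pilot your most stromal isolate for the full week. If the gel shrinks or pulls loose, use fewer cells or switch all six to 4 mg/mL Matrigel without collagen. In Matrigel, encourage invasion with tumour fibroblast-conditioned medium mixed 1:1 with complete Endothelial Cell Growth Medium 2. That is a head and neck recipe, so check that your cells invade in it.

Take the Transwells as a fallback for isolates that won't aggregate, or for a 24 to 48 hour chemotaxis comparison, though they give only an endpoint. I'd skip the chips unless you need flow or controlled gradients, as learning to load them would cost scarce cells.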